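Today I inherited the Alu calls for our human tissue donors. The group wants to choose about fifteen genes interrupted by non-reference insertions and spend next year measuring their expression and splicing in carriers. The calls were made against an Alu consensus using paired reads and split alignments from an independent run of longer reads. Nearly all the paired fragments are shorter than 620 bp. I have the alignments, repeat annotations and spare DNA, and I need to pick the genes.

A year's work will depend on a tiny corner of this call set. Real coding insertions are very rare, so an error that hardly dents the total could claim several of my fifteen places.

What else looks like Alu? Its ancestor, 7SL RNA, does. If I just pull SINE/Alu rows from RepeatMasker, I'll miss the 7SL genes and pseudogenes listed under srpRNA. I also can't rely on one small pad. Ordinary pairs with unusually long or short fragments can land in a reference Alu and imply an insertion hundreds of bases off.

So I'll work in this order.

1. I'll extend each 7SLRNA annotation by 200 bp in both directions and drop all candidates inside, however they are supported.
2. I'll extend every Alu-family annotation by 620 bp each way, our upper fragment length, and use that file only on calls resting solely on pairs.
3. I'll keep pair calls only if at least two fragments support each side.
4. I'll spare calls with uniquely anchored long split reads from the Alu file. Fragment length doesn't affect them, and that file will cover much of the genome. If anyone adds short split reads, I'll validate their calls next to Alus and keep a narrow mask if needed.
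5. I'll leave unrelated repeat families alone.

The evidence for these exact widths is thin. I should graph candidate density by distance from Alu and from 7SL, separating evidence types, then pad to where it flattens and tally the known true insertions I lose.

Before naming genes, I'll run PCR on random calls from each method to get false discovery rates. That sample could miss a rare artifact, so the gene-interrupting candidates get their own PCRs. To say how much we overlooked, I'll calculate each method's recovery of the other's validated calls, s1 and s2, and report 1 − (1 − s1)(1 − s2). Our runs are independent, whereas shared reads would flatter that figure.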